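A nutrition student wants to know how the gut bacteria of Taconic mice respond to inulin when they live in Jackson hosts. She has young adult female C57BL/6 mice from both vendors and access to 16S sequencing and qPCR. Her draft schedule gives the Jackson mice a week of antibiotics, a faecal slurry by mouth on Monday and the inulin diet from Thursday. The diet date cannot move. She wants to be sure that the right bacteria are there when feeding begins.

**1. Will the community be ready on Thursday?**

Probably not. Gavaged mice take about a week to resemble their donors, even with a second dose or caecal material, so inulin would act on a partly assembled community. A depleted Jackson mouse living with a Taconic donor becomes donor-like in about a day.

**2. What should she do instead?**

She should collect baseline faeces from both colonies, then give recipients ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days. After one day of plain water, each recipient joins one untreated, age-matched female donor in a fresh cage with autoclaved bedding, food and water. Pairs stay together continuously and are sampled on days one and three, then weekly. Inulin can start on day three. Donors that remain will eat it too, while stability after separation before two weeks is unknown, so she must choose one arrangement for all groups.

Should she have to gavage, she needs doses on two consecutive days and at least a week's wait. Gavage can work one way between colonies and fail the other way despite antibiotics. Each direction needs a four-week pilot, and she cannot assume co-housing would rescue a failure.

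**3. How can she confirm the transfer?**

Total 16S copies cannot confirm it, because they rebound within days even without a transfer. Using untreated mice, she should score each sequence variant:

Score = log2(donor/recipient abundance) + log2(donor/recipient prevalence).

With an adjusted differential-abundance P below 0.05, scores above 4 identify donor markers and scores below −4 identify native ones. Recipients should approach the donors' marker count and keep few native markers. She should include an antibiotics-only group and compare unweighted UniFrac distances to concurrent untreated mice from both colonies. A nonsignificant difference does not prove equivalence, and early resemblance may fade, so sampling continues throughout feeding.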